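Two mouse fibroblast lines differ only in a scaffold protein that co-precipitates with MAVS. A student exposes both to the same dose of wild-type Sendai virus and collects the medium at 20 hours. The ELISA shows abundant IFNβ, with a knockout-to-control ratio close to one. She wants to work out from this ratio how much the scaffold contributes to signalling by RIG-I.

Answering "nothing" would mistake one condition for the whole pathway. Secreted interferon reflects IRF3, IRF7 and NF-κB activity, combined under whatever interference the virus imposes. A ratio of one can therefore mean either no contribution or a hidden one. Separating these requires changing the input, so recalculate the ratio with established C- or V-deficient Sendai, an unrelated RIG-I virus and transfected in vitro-transcribed double-stranded RNA. Because branches can fail separately, also compare NF-κB DNA binding, early IRF7-dependent IFNα transcripts and IRF3 dimers. Ratios below one across several stimuli, corrected by restoring the scaffold, support a contribution.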